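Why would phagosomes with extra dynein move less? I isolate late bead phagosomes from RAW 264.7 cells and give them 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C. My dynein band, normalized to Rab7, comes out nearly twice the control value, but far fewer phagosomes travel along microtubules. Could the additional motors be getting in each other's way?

You probably have no additional motors, since purified phagosomes in buffer have no cytosol to recruit from. This treatment can remove about half the Rab7 and flotillin while dynein stays on and spreads out. Your number is dynein retained divided by Rab7 retained, so 1/0.5 gives 2. Reports from different labs are mixed, so test that explanation.

Most importantly, reblot equal numbers of phagosomes, matched by OD600 to a bead standard curve. Try 0, 10, 20 and 30 mM, keep signals linear, read each band separately, and verify extraction with filipin.

Next, trace confocal dynein staining around at least 20 phagosomes per group, blind. The same mean with a smaller standard deviation suggests that clusters have dispersed.

That could explain your movies. Weakened teams give fewer movers at normal speed, with less time above half-maximal trap load at matched stall forces. Treat dynein-coated beads to exclude direct inhibition. Rab7 loss could also be responsible, so try dispersing clusters with purified lipophosphoglycan, checking that it leaves cholesterol, Rab7 and dynein in place.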